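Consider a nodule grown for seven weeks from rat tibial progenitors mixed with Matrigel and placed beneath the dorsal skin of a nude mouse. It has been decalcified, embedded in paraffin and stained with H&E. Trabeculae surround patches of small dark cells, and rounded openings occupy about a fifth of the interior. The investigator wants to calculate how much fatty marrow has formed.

Start with what produces an opening. An adipocyte loses its droplet to processing solvents and appears blank. A pocket of surviving gel can also appear blank. After excluding vessels and tears:

Blank area = adipocyte area + non-adipocytic area.

H&E measures only the sum, so fat could occupy anywhere from none to a fifth of this interior. Separating the terms requires properties that gel lacks.

One is the droplet's perilipin coat, which survives embedding. The other is lipid, detectable with Oil Red O in tissue reserved for frozen sections. Stain for both, with matching fat controls to expose technical failure. Then, provided lipid staining agrees:

Fat fraction = area of perilipin-rimmed openings ÷ interior area.

Openings negative for both are probably gel, though neither stain identifies gel directly.

Similar reasoning applies to the dark cells. Inflammation and blood formation both crowd nuclei together, so density cannot separate them. Megakaryocytes, erythroid and other precursors, and sinusoids can, supported by progenitor flow cytometry on fresh grafts. Only with such evidence should the patches be called marrow-like.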